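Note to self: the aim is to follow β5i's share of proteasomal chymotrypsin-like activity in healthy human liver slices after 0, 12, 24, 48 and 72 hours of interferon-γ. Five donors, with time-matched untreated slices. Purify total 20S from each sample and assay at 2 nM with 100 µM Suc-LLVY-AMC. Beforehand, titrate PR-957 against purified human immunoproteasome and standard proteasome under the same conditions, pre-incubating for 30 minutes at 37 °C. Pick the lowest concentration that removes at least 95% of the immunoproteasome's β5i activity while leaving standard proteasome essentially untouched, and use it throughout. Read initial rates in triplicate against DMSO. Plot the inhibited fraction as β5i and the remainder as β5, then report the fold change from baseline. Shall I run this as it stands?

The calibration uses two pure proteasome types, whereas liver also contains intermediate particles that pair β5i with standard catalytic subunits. Their β5i belongs in the measured share, so the chosen dose must silence it too. Yet that dose is deliberately the lowest that works on immunoproteasome, which leaves no margin if the same subunit responds less readily among different neighbours. Neither reference would reveal such a shortfall, and triplicates would simply reproduce it.

Reasoning shows that equal sensitivity is untested, but it cannot show that sensitivity differs, or in which direction. That part rests on limited experimental evidence: the particle containing β1, β2 and β5i needs more PR-957 for full inhibition than immunoproteasome does. Its surviving activity would be plotted as β5, understating β5i and distorting the fold change as the mixture shifts.

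The dose rule should change before the experiment is run. Add purified β1, β2, β5i proteasome to the titration, covering about 10 nM to 10 µM with the same enzyme concentration and pre-incubation, and choose a dose that fully blocks it while sparing standard proteasome. About 1 µM is a reasonable expectation, but the curves should decide. If no dose does both, use the highest that spares standard proteasome and report the shares as lower bounds. Compare each donor's change with the untreated slices before attributing it to interferon.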